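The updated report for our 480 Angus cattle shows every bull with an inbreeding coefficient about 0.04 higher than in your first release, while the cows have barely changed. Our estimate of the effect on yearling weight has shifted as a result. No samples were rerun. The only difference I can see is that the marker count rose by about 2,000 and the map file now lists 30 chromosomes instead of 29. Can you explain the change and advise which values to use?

The update has almost certainly included the X chromosome, so use the first release's values for now. Cattle have 29 autosomes, and X is usually coded as 30. Bulls carry only one copy, so their calls outside the small pseudoautosomal region look homozygous and are counted as inbreeding. Cows have two copies and are barely affected. The size fits as well, since 2,000 markers would be about 4% of a 50K chip.

To confirm it, check that the added markers sit on chromosome 30 and that bulls have almost no heterozygous calls there. Then recalculate from the new files using only the autosomes, with all other settings unchanged. In PLINK, use --cow --chr 1-29. The bulls should drop back by about 0.04, and those are the values to keep. If a gap remains, compare the autosomal marker lists, quality filters, and allele frequencies or runs of homozygosity settings between releases. Avoid simply subtracting 0.04, as the inflation varies a little among bulls.

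Refit yearling weight with the autosomal values, and check how sex enters the model. Bulls are heavier, so inflating their coefficients can make inbreeding look less harmful, or even beneficial. However, a nearly constant increase in bulls should be mostly absorbed by a sex effect or by single-sex contemporary groups. If your estimate moved substantially, that term may be missing, and the original estimate would need refitting too.

If the updated figures have gone to anyone choosing sires, send them a correction, because 0.04 is enough to push an acceptable bull over an inbreeding limit.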